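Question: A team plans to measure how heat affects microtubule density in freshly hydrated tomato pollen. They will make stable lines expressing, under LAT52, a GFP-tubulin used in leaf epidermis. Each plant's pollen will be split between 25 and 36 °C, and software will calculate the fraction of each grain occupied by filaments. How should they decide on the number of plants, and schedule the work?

Model answer: Variation between plants is the obvious concern, but splitting each sample between temperatures already controls for it. Less secure is the assumption that a label proven in one tissue will supply a measurable signal in another. Tagged subunits fluoresce whether assembled or free, and where the free form dominates the image, software measures background texture. Replication then adds precision to a meaningless number.

If that happens in these grains, density will be near zero at both temperatures, and heat may be declared harmless. There is reason to suspect it, because tubulin fusions can stay diffuse in Arabidopsis grains that contain arrays, even with pollen isoforms and native promoters, and EB1 fusions can fail as well. A large soluble pool is only one possible explanation. The evidence is also inconsistent between labs, and tomato needs its own test.

The schedule should therefore put marker validation ahead of any power calculation. In the first transformation, include the MAP4 microtubule-binding domain with an N-terminal fluorophore under LAT52. At moderate expression, this can label Arabidopsis grains and tubes while leaving germination, growth and fertility normal. Check those traits in tomato, and compare both markers with anti-β-tubulin staining of wild-type pollen at each temperature. Reject lines that miss arrays or bundle them, and confirm that filaments respond to oryzalin, starting at 1.5 μM for 15 minutes. Then run a pilot with a validated homozygous line, and calculate plant numbers from the spread of its paired differences.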